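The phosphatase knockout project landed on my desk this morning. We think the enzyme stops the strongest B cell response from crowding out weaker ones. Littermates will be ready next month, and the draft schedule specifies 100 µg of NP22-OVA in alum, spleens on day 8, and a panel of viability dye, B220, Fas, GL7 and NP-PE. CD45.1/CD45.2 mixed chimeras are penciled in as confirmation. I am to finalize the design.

Twenty-two haptens per OVA is the number that worries me. At that loading, I expect OVA binders to be a couple of percent of the germinal center at most. The crowding we hope to detect will be nearly complete in controls. Our chimeras would inherit this ceiling, besides testing fitness between genotypes.

I will make lighter material. NP-OSu at 100 mM in DMSO goes into OVA at 10 mg/mL in pH 8 carbonate, at 1:1, 5:1 and 10:1 molar ratios, overnight at room temperature. After clearing and dialyzing into PBS, I will try the batches in wild types. I want opposite winners with a visible loser each time, probably near NP3 and NP9.

The panel gains a parallel tube with fresh OVA-PE tetramer. Our hypothesis then makes two predictions for individual mice: knockouts should have higher OVA/NP ratios with NP3, and higher NP/OVA ratios with NP9. Total germinal center size might not budge.

Since this design is supported by just one gene, I will also check precursors, IgG1 to both targets and OVA epitope masking by ELISA.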